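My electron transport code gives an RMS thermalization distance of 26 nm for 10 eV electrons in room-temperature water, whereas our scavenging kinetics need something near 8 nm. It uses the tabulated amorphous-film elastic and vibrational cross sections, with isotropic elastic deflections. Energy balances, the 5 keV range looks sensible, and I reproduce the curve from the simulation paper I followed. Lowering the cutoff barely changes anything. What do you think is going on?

My best bet is that your code is right and the amorphous ice elastic cross section gives too long a distance for liquid water. Reproducing the published curve verifies the implementation, but the 5 keV range barely tests this energy region. You may also be comparing different quantities, so I'd consider these causes in order.

1. The film elastic values probably randomize direction too slowly, especially below 20 eV, even though you rightly treat them as isotropic. Keep the vibrational data, but use liquid-derived elastic mean free paths with their matching angular distributions. Without angular data, use the liquid momentum-transfer cross section isotropically. Some codes double all the film values, which would give you 13 nm, but rescaling tends to fix one energy range and miss another.

2. Your starting energy may not match the experiment. Scavenging kinetics average over the whole subexcitation spectrum, much of which lies at a few eV or less. Launch electrons from the spectrum your 5 keV tracks produce below about 7.4 eV. For 10 eV starts, include electronic losses, because one such event replaces dozens of vibrational collisions.

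3. The distances may be defined differently. For a three-dimensional Gaussian, the RMS radius is 1.73 times the single-axis standard deviation. If your 8 nm is that width, the target is really 14 nm RMS.

Check the definition first, since that takes minutes. Then run the realistic spectrum with each elastic set. If the film run agrees, the comparison was the problem. Evidence on how much ice and liquid differ is mixed, so test both sets against photoinjection distances below 2.5 eV and your scavenging yields across the full concentration range. Leave the cutoff alone, as you've shown that it contributes little.

If distances stay too long around 5 to 15 eV, try transient anion capture that ends tracks locally. Treat its strength as a calibration, and report results with and without it.

Failing that, I'd stop transport at the subexcitation threshold and draw the final displacement from a Gaussian or exponential distribution fitted to the kinetics. That is common practice, and published hydrated electron decay curves give you an independent check.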